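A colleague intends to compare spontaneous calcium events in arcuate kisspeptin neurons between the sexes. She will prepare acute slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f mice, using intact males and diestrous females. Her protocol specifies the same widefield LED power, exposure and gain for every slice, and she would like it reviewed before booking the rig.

The plan is sound. A shared setting becomes a concern in this cross when one group has been gonadectomized, because those neurons are severalfold brighter at rest and might overrun the camera when stimulated. All of her animals keep their gonads, and intact males and diestrous females reach a usable baseline at nearly the same illumination. Tuning the LED for each slice would add work and make light exposure unequal for no benefit. She should book the rig and record both sexes at one setting, as written.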